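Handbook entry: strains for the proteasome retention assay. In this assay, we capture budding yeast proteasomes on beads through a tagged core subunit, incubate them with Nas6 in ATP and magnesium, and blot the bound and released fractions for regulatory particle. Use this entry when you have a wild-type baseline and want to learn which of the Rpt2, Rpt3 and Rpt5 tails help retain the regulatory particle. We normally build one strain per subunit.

1. Remove all three HbYX residues from each tail. Trimming just the terminal residue sensitizes Rpt3 and Rpt5 to Nas6 but can make Rpt2 look dispensable, and changing the readout to beads does not fix the allele.
2. Do not switch to shorter deletions to protect yield. Each complete deletion is viable and leaves enough 26S for testing.
3. Compare release with each strain's buffer-only beads and with wild type. Expect less from Rpt2, because even its complete deletion has a milder effect.
4. Retest any negative single-residue allele with the complete deletion, since the shortened tail may still contribute.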